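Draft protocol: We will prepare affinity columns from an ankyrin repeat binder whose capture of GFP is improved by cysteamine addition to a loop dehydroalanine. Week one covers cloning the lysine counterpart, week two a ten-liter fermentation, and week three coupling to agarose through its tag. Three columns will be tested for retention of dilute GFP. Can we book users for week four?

Comments: This timetable depends on performance surviving a switch in production method. Similar products of different methods can differ in three-dimensional detail, so a late first test puts all the preceding work at risk.

The adduct is a D/L mixture, perhaps with an altered loop, while fermentation yields only L. Your columns could bind more weakly than promised. In an antibody, lysine can fail to deliver the cysteamine gain, for reasons still unsettled. Whether your scaffold behaves likewise needs checking, so regard the improvement as the adduct's alone for now.

1. Before fermentation, schedule a small binding titration of parent, adduct, lysine variant and identically treated lysine variant.
2. Ferment the variant only if it matches the adduct without treatment.
3. Otherwise, allow time to express the cysteine precursor, modify it and reassay the scaled batch before accepting bookings.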